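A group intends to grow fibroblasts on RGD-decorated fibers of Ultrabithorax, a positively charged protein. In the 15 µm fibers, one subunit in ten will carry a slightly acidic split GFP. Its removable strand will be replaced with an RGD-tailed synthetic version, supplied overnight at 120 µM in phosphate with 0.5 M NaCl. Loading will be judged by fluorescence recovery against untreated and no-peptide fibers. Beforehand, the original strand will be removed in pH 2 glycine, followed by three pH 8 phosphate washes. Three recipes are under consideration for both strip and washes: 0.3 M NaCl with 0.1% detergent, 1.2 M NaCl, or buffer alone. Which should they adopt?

At pH 2, the GFP carboxylates are largely protonated, so both GFP and Ultrabithorax are positive, and the barrel loosens and releases its strand. The acid should do that in any of the three recipes. What concerns me is the return to pH 8, when the GFP becomes negative again while incomplete, partly unfolded and tethered inside a dense positive matrix, with ten Ultrabithorax chains for every GFP.

In buffer alone, that fragment could stick to its surroundings before recovering a shape that accepts the new peptide. Any released strand still inside a 15 µm fiber could also be retained electrostatically and later compete for its old site. The 0.5 M NaCl in the loading solution should help, but it arrives after neutralization, and I would not count on it to reverse contacts that have matured into misfolded complexes. Even 120 µM peptide cannot load an inaccessible site.

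The detergent recipe offers moderate screening and some protection against hydrophobic sticking. However, 0.3 M salt may be too little at such a high local charge density. Detergent can also bind the exposed interior of the opened barrel, and a protein fiber could retain it and later release it onto fibroblast membranes. Without knowing which detergent is meant, I see little reason to accept those costs.

With 1.2 M NaCl, the attraction is strongly screened throughout the pH transition. High salt can itself promote aggregation of acid-unfolded protein, which is the main risk of this choice, but anchoring and dilution among unlabeled subunits limit encounters between GFP fragments. I doubt it would dissolve the fibers, since Ultrabithorax materials are stabilized by dityrosine crosslinks. Salt also diffuses out readily during loading and transfer to culture medium, so lasting harm to cells is unlikely.

The planned comparisons already suffice, because no-peptide fibers reveal signal from retained original strand and untreated fibers set the scale for recovery. They should adopt 1.2 M NaCl for both the strip and all three washes.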